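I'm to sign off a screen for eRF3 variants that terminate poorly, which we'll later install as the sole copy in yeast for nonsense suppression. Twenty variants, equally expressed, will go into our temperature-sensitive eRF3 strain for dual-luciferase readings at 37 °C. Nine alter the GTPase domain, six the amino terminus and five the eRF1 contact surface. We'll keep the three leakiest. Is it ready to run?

What nags me is that we choose in cells containing a disabled protein, then use the winners in cells without it. A molecule that has lost its function needn't have lost its contacts. I remember that spoiling one RNA-binding domain of TRBP makes its complexes bigger, possibly because the idle domains grab each other.

What could our idle eRF3 grab? Presumably eRF1. Variants that bind normally should hold their own, but the five contact mutants might be crowded out, however even their expression. They'd top the leakiness ranking, then perhaps terminate perfectly well as sole copies. I can't fully trust healthy scores either, since a protein that assembles with itself can have its faults covered by resident subunits.

This is only a suspicion. Labs disagree, and the masking evidence comes from a bacterial protein, so I need our own comparison.

I'll ask for the same twenty plasmids in a doxycycline-repressible host, with a blot that tells resident from plasmid protein to confirm depletion. We'll read both hosts at 37 °C, so that heat can't explain a difference, and the depleted one at 30 °C too. We'll pick our three from the depleted cells.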